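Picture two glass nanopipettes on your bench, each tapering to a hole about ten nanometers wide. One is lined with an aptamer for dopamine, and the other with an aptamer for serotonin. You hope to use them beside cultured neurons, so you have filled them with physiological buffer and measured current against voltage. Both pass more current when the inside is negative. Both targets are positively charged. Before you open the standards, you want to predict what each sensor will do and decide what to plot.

Plot the smaller current. Let me show you why.

Squeeze a layer of DNA, and you crowd its charges. The pore becomes a better diode: big current up, small current down. We think you also make it harder for ions to get through: both currents down. Now add those up. The big current gets an up and a down, and goes almost nowhere. The small current gets two downs. Let the layer swell, and the small current gets two ups, while the big one is stuck again. Choose the big current for its size, and you may throw away a working sensor.

So, first, confirm your branches from the sweeps. Take r, the base-ten logarithm of the current magnitude at positive bias divided by that at equal negative bias. A good coating gives about minus one half.

Second, find out how each layer moves, using molecular dynamics or a quartz crystal microbalance, where a frequency rise suggests contraction. The dopamine aptamer contracts and the serotonin aptamer expands, although both targets are cations.

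Third, match the pore radius to the layer, about five nanometers. Double it and the response may vanish.

Fourth, at plus half a volt, plot the change from blank divided by the blank. Expect dopamine down and serotonin up, on the order of ten percent. Find the range by dilution, because the solution Kd can mislead you.

Fifth, if you model this, make the layer charged and permeable. Multiply charge density by old thickness over new, and diffusivity by new over old. You need both, or the prediction comes out too small.

Finally, keep all your sweeps. Dopamine should drive r more negative, serotonin less negative, and scrambled DNA should do nothing. The diffusivity rule is an assumption, the model is qualitative, and the evidence is limited, so whenever you change salt, shape or surface charge, compare the polarities afresh.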